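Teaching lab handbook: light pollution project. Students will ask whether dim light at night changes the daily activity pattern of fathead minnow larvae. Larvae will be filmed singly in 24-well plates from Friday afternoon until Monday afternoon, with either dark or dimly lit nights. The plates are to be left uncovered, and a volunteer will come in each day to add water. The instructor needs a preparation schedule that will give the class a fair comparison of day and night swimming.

Settle how the plates will be kept before assigning volunteers. In multi-day recordings, zebrafish larvae stay active longer and behave more robustly in sealed plates than in open ones refilled daily. If minnows also fade in open wells, the class could miss an effect of lighting. Sealing is workable for zebrafish from day 4 to day 7 after fertilization, but whether it suits these minnows is something to find out in a rehearsal.

1. Reserve an earlier weekend and obtain one clutch at the age the class will use. Use the class's plates and water volume, since age and well size could change the balance between oxygen supply and demand.

2. Place one larva in each well and assign half the clutch to each treatment. Using siblings keeps family differences from confusing the comparison.

3. Seal one group with optical adhesive film, which the camera can see through. Leave it on throughout and add no water. Keep the other group open and refill it daily, so that it represents the original plan.

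4. Record both groups together from Friday to Monday with normal dark nights, checking the animals daily. A shorter rehearsal could miss a late decline or late distress under the film.

5. Exclude and count wells with trapped bubbles. Sealing produces some, and they can interfere with tracking. The count tells you how many extra larvae to order.

6. Compare survival, Monday's activity and the difference between day and night swimming. Survival alone is insufficient, because the students need a clear daily pattern to measure.

7. Choose one method for both lighting groups, so that handling is not confounded with light. If sealed minnows fare at least as well and you can cover the lost wells, seal the class plates and load spares. If they fare worse, rehearse with another film or book the volunteers to refill open wells.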